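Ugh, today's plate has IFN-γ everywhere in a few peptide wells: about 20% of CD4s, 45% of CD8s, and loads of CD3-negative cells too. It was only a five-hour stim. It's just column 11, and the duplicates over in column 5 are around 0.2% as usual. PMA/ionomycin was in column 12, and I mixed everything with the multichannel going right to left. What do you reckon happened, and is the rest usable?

You almost certainly carried PMA/ionomycin from column 12 into 11 on the tips. A trace is enough, and it explains both the huge T cell response within five hours and the CD3-negative producers, which are probably NK cells. CD4 downregulation resembling column 12 would support that.

Exclude all of column 11, including any wells that look normal. The rest is probably usable, but if the same tips continued across, check columns 10 and 9 for a tail of carryover. Compare each with its distant duplicate, row by row, and look at IFN-γ in the CD3-negative cells, which should be near background after such a short peptide stim. Even slight carryover matters when the real response is 0.2%.

Keep the columns that pass those checks, provided your unstimulated controls are at their usual level. Column 5 looks fine, so report those values as single wells and record why. Repeat any borderline or essential results from another vial, along with any sample whose only negative control was affected. Background subtraction won't rescue contaminated wells.

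Next time, change tips between columns, add and mix PMA/ionomycin last, and leave an empty column beside it or give it a separate plate. Use fresh tips during staining too, since transferring a few bright positive control cells can mimic a small response.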